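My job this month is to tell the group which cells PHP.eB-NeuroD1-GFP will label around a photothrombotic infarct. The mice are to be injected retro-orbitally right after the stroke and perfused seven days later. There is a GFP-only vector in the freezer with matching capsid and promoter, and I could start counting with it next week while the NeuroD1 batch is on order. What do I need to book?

Starting with the freezer stock alone would give the group the wrong answer. With this route and timing, about half of its labeled cells will be endothelial. NeuroD1-GFP labels mostly neurons, with endothelium near 1%, so I would overstate the vascular share about fiftyfold. The cargo possibly frees vector held in injured vessel walls or leaves too little GFP there to detect.

So I need both constructs, each in about three stroke mice, at our intended dose and injected retro-orbitally on the real schedule. Three healthy mice will also get the reporter. I expect only a few percent of their green cells to be endothelial, which gives me a baseline for the injury's effect.

On day 7 I'll stain for GFP, CD31, NeuN and NeuroD1 in matched regions, then divide each double-positive count by total green cells for each mouse. Dark vessels won't prove that the cargo is absent, so I'll describe them only as GFP-negative.

I'm booking the surgeries for after the NeuroD1 batch arrives and running all three groups together.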